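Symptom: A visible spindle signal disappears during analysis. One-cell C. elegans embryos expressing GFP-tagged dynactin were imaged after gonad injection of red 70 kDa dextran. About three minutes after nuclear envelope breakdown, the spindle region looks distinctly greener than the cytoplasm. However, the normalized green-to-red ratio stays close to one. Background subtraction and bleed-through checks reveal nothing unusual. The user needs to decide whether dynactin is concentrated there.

Likely cause: The reference is enriched too. Dextran gathers in the spindle region of these embryos once the envelope opens, so dividing by it can cancel a real signal. Ordering another molecular weight is unlikely to help, because different sizes gather at nearly the same time.

Remedy: Replace the polymer with nonreactive, rhodamine-labeled polyethylene glycol (PEG), in a size that intact pronuclei exclude. Allow at least three hours after injection. The evidence favoring PEG is thin, so first confirm that your batch levels off at a spindle-to-cytoplasm ratio near one, as free GFP should in separate embryos. If it runs clearly higher, try another dye or polymer.

With centrosomes masked, divide each channel's spindle intensity by its whole-embryo mean before pronuclear growth. After PEG levels off, divide the dynactin value by the PEG value. Report the result with and without this correction, which should be small. A value above one supports enrichment beyond passive entry, although it does not establish specific binding.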